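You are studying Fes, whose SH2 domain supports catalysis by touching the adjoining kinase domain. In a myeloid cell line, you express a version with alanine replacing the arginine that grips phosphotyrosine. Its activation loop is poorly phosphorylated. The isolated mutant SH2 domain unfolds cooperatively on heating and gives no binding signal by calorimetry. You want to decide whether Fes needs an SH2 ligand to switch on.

**1. Which two explanations fit these observations?**

Fes may need ligand, or the alanine may disrupt the SH2 surface that supports catalysis. Cooperative unfolding is compatible with both.

**2. What should you measure next?**

Overlay ¹H-¹⁵N HSQC spectra of normal and mutant domains, recorded identically without ligand. Mark each shifted or lost signal on the active Fes structure.

**3. How does the location of the marks affect your conclusion?**

Marks in the pocket alone favour ligand dependence. Marks at the interdomain contact mean that interface damage might explain none, some or all of the defect.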